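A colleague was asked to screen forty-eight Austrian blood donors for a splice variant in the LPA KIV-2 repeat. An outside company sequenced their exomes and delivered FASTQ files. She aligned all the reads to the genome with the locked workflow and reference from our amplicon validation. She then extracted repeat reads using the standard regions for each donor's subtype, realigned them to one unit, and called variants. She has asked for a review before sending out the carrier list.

Her approach is sound, and the list can go out. Outsourced data cause trouble when reads are extracted from someone else's alignments. A different pipeline, however equivalent it claims to be, can divide reads differently between KIV-2 and nearby kringles, and realignment to one unit preserves those mistakes. The remedy in that case is to remap everything with the validated pipeline. Here the company supplied raw reads, and their only genome alignment was our validated one. There is no outside placement to undo, so no further mapping is needed.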